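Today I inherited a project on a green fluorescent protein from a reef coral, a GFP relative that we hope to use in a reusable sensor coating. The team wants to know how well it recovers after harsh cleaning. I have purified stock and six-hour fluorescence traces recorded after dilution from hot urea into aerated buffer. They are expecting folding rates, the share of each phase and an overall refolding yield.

I should measure this protein's maturation rate before calling every part of its recovery folding. Purified GFP can apparently carry immature molecules that light up only after refolding, typically supplying 10–20% of recovery at about 0.02 min⁻¹. If ours does likewise, I would credit it with regaining fluorescence it never had.

I will denature an aliquot with 5 mM dithionite, dilute into the same aerated buffer without dithionite, and fit F = A[1 − exp(−kmat·t)] over about five half-times. Borrowing GFP's rate is unsafe, since variants differ roughly tenfold.

Next I will fit the existing traces with three freely varying exponentials, keeping the third only if the data support it. If k3 matches kmat within uncertainty, the folding shares become A1/(A1 + A2) and A2/(A1 + A2), and I will quote a yield that explicitly excludes A3. A mismatch would send me looking for aggregation or trapped intermediates.

The evidence for this interpretation comes from closely related variants and may not extend to coral proteins. I will therefore check whether removing oxygen suppresses the slowest phase.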